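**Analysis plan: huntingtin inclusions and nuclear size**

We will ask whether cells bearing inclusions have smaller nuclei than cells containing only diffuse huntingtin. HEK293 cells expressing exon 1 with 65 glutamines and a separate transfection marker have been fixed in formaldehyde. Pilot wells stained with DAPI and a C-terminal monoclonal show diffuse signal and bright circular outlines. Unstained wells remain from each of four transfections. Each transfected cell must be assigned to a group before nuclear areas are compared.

Grouping cells from the pilot stain alone could place inclusion-bearing cells in the diffuse group and distort the size difference. A clone that marks only rims may miss inclusions that another reveals. The size of this undercount is not established, so we will check it in our wells.

1. We will pair the C-terminal antibody with a polyproline antibody from another species, chosen by testing several clones on spare wells. Retrieval will be omitted, and untransfected cells will set the thresholds.
2. Using central intensity profiles, we will call each inclusion ringed, filled or undetected in each channel. Rings filled by the partner antibody will be read as differing epitope availability, with no separate class for supposedly impermeable inclusions.
3. A cell will enter the inclusion group if either antibody detects an inclusion. This is the key rule, although both could still miss some.
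4. We will compare mean nuclear area between groups within each transfection, then repeat the comparison using each antibody alone to show how much the answer depends on the clone.

Any association will be reported without claiming that inclusions, or their staining patterns, cause toxicity.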